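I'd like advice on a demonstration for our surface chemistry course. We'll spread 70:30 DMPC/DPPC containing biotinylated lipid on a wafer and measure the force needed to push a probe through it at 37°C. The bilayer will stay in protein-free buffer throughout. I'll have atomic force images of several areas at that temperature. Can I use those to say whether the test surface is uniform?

Yes, you can. Images of bare lipid fall short when protein is coupled afterwards, since the surface may then change. Limited imaging shows this blend gaining nanoscale features after neutravidin is added. Your membrane never meets protein, so the surface you image is the one you will test.

Let the stage settle at 37°C, scan several separated fields in your measurement buffer, and inspect them for height steps, holes and adhering vesicles. If they are featureless, describe the bare bilayer as uniform at your imaging resolution and proceed with the force measurements.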